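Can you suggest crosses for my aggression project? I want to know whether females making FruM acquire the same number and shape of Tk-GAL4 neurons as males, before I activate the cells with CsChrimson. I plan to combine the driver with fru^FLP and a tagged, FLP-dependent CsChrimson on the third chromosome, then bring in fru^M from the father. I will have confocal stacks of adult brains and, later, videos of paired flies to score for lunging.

The most important change is to put fru^M over the fru^4-40 deficiency. Those females match males in the number of these neurons and the volumes of their main projections. Your proposed females would be fru^M/fru^FLP, with the labeling tool serving as their second fru allele.

1. Replace fru^FLP with Otd-nls:FLPo, which works and lies outside the locus. The knock-in behaves as a hypomorph. That evidence comes only from counts of these neurons in males, but you should not treat it as either wild type or null.

2. Recombine your CsChrimson insertion with fru^4-40, build the labeling stock around that chromosome, and cross in fru^M. Swapping the recombinase alone would leave you with fru^M/+ females, whose labeled set is incomplete. We don't know why, given that one FruM-producing copy is enough over the deficiency in either sex.

3. Raise fru^M/+ females as a separate group, plus females with no fru^M. Add +/+, +/fru^4-40 and fru^M/fru^4-40 males to detect effects of the alleles themselves.

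4. Give all groups the same labeling tools. The driver is X-linked, and two copies in females against one in males works, so have the fathers carry it too.

5. Identify the cells by location and projections, and count each hemibrain. Expect about five or six in males. Register tracings to a standard brain and compare projection volumes. If you also score other neurons, compare both female genotypes with males before trusting fru^M/+, since the shortfall is established only for this class.

6. Assess behavior separately. Even over the deficiency, females retain female doublesex. On activation they lunge only sparsely, and occasionally at females, which males rarely attack. Weak lunging therefore doesn't show that the cells are missing.

Start the recombination now, and use fru^M/fru^4-40 females as the test group for both anatomy and activation.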